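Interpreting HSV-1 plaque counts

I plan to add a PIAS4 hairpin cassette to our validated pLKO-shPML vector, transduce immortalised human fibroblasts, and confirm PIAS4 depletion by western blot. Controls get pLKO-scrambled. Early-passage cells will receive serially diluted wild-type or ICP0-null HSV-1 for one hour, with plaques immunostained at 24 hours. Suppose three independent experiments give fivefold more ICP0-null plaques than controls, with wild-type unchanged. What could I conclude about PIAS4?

I first need to work out what these cells will express. Adding a PIAS4 cassette to pLKO-shPML leaves the validated PML hairpin in place, so the test cells lose both PML and PIAS4, while the scrambled controls lose neither. A PIAS4 blot would confirm depletion without showing which loss caused the phenotype.

Could PML loss account for the whole effect? PML helps repress incoming HSV-1 genomes, and wild-type virus overcomes this by using ICP0 to degrade it. Depleting PML alone is therefore expected to raise ICP0-null plaque formation severalfold while leaving wild-type virus unchanged. That matches both the pattern and the approximate size of your result, so you could see it even if PIAS4 did nothing.

I might also wonder whether PIAS4 knockdown lowers PML indirectly, through altered SUMO modification or an off-target effect. That would require a substantial fall in PML, which I have no particular reason to expect, and here it would be minor beside a hairpin directed at PML itself. A PML blot in cells depleted only of PIAS4 would check it.

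You could conclude that the double knockdown relieves restriction of ICP0-null virus, but nothing specific about PIAS4, because PML depletion could explain all of it. I would compare scrambled, shPML alone, shPIAS4 alone and the double construct, ideally with matched cassette numbers, and blot for both proteins. More plaques with shPIAS4 alone, with PML intact and reversal by hairpin-resistant PIAS4, would support a restrictive role. More plaques with the double construct than with shPML alone, at equal PML depletion, would show a contribution beyond that of PML. If you meant to replace the PML hairpin, it needs to be removed during cloning.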